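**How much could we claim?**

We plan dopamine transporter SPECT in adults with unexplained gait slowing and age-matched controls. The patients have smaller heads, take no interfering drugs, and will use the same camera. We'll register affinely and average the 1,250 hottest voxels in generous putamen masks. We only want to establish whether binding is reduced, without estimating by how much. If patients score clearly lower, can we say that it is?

**Best answer.** Your groups differ in a side trait that feeds the score, which can manufacture a contrast. Among fungus-infected Arabidopsis, for example, fast-developing families can look healthiest despite heavier colonisation, probably because development affects both traits.

Here, striatal volume scales as intracranial volume^0.4, so affine registration leaves small heads with oversized striata, and a fixed count raises their ratios. Scaling the count by the affine determinant to the power 0.6 removes much of that.

To fool you, though, the bias would have to push towards your finding. Your patients have the smaller heads, so it pushes their scores up and can only understate a deficit. If they still come out clearly lower, the conclusion stands. Use the fixed count and report that binding is reduced.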